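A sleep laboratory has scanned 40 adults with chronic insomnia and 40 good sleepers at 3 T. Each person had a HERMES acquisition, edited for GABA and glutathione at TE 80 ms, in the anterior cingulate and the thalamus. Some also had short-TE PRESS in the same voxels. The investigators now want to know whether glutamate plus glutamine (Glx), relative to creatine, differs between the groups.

The choice of spectrum matters most. The HERMES sum spectrum (SUM) is tempting because it contains creatine and uses every transient without subtraction. Yet the GABA difference spectrum (DIFF) also uses every transient, and its Glx usually scatters less among adults. In the cingulate, expect a coefficient of variation (CV) of roughly 20–25% for SUM, 10–17% for DIFF and 7% for short-TE PRESS. Thalamic CVs are about two to three times larger. SUM Glx can also depend on linewidth.

Neither HERMES estimate reliably ranks people as PRESS does. A conversion factor preserves the ranking, so it cannot make either a substitute, and tissue correction is no dependable remedy.

1. Make short-TE PRESS primary if it can be acquired for everyone. Otherwise, prespecify DIFF with SUM as a sensitivity analysis, and call the results exploratory, especially in the thalamus. Never pool the estimates.
2. Before unblinding, calculate each measure's CV (SD/mean) and correlation with linewidth, by region and scanner. Extra scatter in the same people suggests noise, although less scatter does not prove accuracy.
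3. Inspect frequency drift, which changes Glx co-editing in DIFF.
4. Include linewidth and scanner in the group comparison, and check whether the insomnia group has poorer spectra.
5. Allow about 16 × (CV/d)² people per group for 80% power at two-sided α = 0.05, where d is the expected percentage difference. Detecting 10% takes 36 per group at a CV of 15%, but 100 at 25%.
6. In those with PRESS, calculate a consistency intraclass correlation and a Spearman correlation controlling for linewidth. Regress the paired percentage difference on the pair mean to detect proportional bias. Substitute only if consistency exceeds about 0.75.

These expectations rest on Siemens data fitted in Osprey, without ground truth or repeat scans. Findings elsewhere are mixed, so use steps 2 and 6 to test them locally.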